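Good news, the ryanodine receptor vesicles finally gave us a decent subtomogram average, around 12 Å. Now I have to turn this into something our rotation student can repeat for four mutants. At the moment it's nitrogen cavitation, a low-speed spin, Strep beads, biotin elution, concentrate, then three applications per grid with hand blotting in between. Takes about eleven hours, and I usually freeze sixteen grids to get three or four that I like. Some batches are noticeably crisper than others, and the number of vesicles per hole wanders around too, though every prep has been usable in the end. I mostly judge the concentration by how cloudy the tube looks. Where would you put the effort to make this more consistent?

I'd put the effort into a clean, measured sample just before freezing. Variable free protein is the likeliest reason for differences in crispness, and cloudiness is a poor guide because it depends strongly on vesicle size and aggregation.

- Add a short size exclusion step after elution, such as Sepharose CL-2B or Superose 6, and pool the same void fractions each time. This leaves behind free protein that would otherwise concentrate with the vesicles, and may improve both contrast and distribution. Check recovery and the benefit once on wild type, against direct eluate at matched vesicle concentration.
- Measure the final sample by BCA or a membrane dye, and run a gel to compare receptor content. Freeze a twofold dilution series once to set your target, using any leftover good prep as a reference.
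- Standardise the grids. Try one application on graphene oxide or 2 nm carbon for two to five minutes, with automated blotting at 4 °C and near 100% humidity. If triple application remains better, fix the volume, waits, blot times and glow discharge.
- Record cell mass, buffer ratio, cavitation pressure and time, and bead volume, and keep them constant.

If crispness still varies, compare tomogram thicknesses, since thick ice would point to blotting or oversized vesicles.

Three or four good grids from sixteen is workable, so keep only changes that beat your current method side by side. Frozen cell pellets from one large batch will make scheduling easier. Have the student reproduce wild type first, and check each mutant's expression before committing a whole day.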